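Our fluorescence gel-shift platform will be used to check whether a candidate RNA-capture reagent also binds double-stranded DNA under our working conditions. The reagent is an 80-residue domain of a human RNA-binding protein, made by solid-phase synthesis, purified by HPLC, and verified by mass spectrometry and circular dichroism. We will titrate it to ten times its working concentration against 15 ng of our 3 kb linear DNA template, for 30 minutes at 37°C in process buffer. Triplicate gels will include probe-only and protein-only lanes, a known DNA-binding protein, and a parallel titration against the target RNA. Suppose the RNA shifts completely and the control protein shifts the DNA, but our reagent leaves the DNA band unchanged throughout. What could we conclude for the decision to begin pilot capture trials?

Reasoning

Your controls would make that negative result informative. A complete RNA shift shows that the synthetic domain is active in process buffer, so misfolding is not a plausible explanation. The control protein shows that the DNA can be shifted, and the protein-only lanes account for stray fluorescence. Too little reagent is also unlikely, since 15 ng of a 3 kb duplex is only about 8 femtomoles and you are titrating well beyond the working concentration.

The size of the template matters more. Gel shifts are most sensitive with short probes, where one bound protein changes mobility substantially. Your DNA weighs about 2,000 kDa and the domain about 9 kDa, so one bound molecule adds under 0.5% to the mass and offsets only a handful of 6,000 negative charges. Extensive coating should be visible, but binding at one or a few sites could leave the band looking unchanged. A control protein that is larger, or coats the DNA, would not reveal that limit. This matters for capture because a single stable contact could retain an entire template molecule.

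Weak complexes could also fall apart during electrophoresis. That concerns me less, because contacts so brief would usually be lost during washing too, although densely immobilised domains could hold DNA more firmly if your format uses a support.

You could conclude with good confidence that the reagent binds its RNA and does not extensively and stably coat this template at up to ten times its working concentration. That is enough to begin pilot capture trials, and I would go ahead. Sparse binding remains a risk that this gel cannot exclude, though I think it the less likely outcome. In the first pilot, measure template in the input and eluate by qPCR without reverse transcription, alongside a mock capture lacking the reagent. Carryover no higher than the mock would show that the reagent is selective enough against this DNA in actual use.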